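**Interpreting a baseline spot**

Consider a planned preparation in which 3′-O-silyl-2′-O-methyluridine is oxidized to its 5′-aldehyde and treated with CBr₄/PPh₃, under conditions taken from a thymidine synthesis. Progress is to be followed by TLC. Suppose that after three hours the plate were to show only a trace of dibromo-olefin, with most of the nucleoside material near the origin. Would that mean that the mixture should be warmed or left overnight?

The uracil here is unprotected. In that state, 2′-O-methyluridine, unlike thymidine, gives extremely little olefin and a highly polar compound, probably through a side reaction of the base. Neither warming nor waiting converts this compound.

The N3-benzoyl route gives about 50–55% over oxidation and olefination, with the benzoyl the likely, though unproven, reason. Start again from the 5′-dimethoxytrityl, 3′-TBDPS nucleoside and follow that route whole: benzoylate N3, detritylate, oxidize with IBX, and add the dried aldehyde to cold, premixed CBr₄/PPh₃.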